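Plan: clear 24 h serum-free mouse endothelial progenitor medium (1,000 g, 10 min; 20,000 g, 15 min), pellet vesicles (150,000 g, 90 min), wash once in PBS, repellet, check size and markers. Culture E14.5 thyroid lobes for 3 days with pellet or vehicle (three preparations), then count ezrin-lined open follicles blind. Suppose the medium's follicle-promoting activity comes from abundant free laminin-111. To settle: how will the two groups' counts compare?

Let's imagine we finish with the right vesicle size, the right markers and clean blind counts, yet credit the wrong ingredient. None of those checks tells us what else is in the pellet. We might expect free laminin to leave with the supernatant, so the step to examine is the spin.

Laminin-111 is enormous for a soluble protein, around 800 kDa, and sediments at roughly 11 S. With a rotor clearing factor of roughly 100 to 200, complete pelleting would take about 9 to 18 hours. In 90 minutes we therefore collect something like a tenth of it. The wash repeats that partition, leaving roughly 1%. Any laminin that has aggregated or stuck to vesicles will pellet much more efficiently on both spins.

Could so little matter? We have to set that loss against the concentration step. If we put the pellet from 30 ml of medium into a 0.3 ml culture, we concentrate it a hundredfold, and 1% recovery restores about the laminin concentration of the original active medium. The wash would protect us if we dosed near the original volume equivalent, but vesicle preparations are usually applied far more concentrated, and here laminin is abundant to begin with.

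So at a typical dose, we should expect more ezrin-lined open follicles with the pellet than with vehicle, even if the vesicles do nothing. All three preparations could agree, because each carries over laminin in the same way. To identify the active ingredient, we should blot the pellet for laminin and test a matching amount of purified laminin-111. We should also float the preparation through a density gradient and assay the vesicle-rich and protein-rich fractions separately. Under our supposition, the activity will follow the laminin.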